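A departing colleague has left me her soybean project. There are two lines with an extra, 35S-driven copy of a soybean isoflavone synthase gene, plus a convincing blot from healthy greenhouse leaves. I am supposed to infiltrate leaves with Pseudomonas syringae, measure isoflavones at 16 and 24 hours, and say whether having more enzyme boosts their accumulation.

Her blot could exaggerate or undersell what I will have after infiltration. The 35S output might dip, hold or grow, and wild type might catch up in transcript by switching on its own gene. Other groups' results are inexplicably mixed, so I need my own numbers.

At both harvests, I will split each infiltrated leaf between chemistry and expression assays, measuring native plus transgenic RNA and protein. Dividing infected transgenic values by infected wild-type values will tell me whether, and when, I can call these plants overexpressors.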